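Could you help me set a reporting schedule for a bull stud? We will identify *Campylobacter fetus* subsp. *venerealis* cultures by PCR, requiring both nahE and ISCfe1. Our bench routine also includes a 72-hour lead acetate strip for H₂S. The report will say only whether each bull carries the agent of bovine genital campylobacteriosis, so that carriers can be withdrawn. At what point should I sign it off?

Confusion with a related campylobacter is the natural worry, but requiring both PCR targets addresses that.

What catches my eye is a test with a fixed stopping time, since anything that responds later gets counted as unresponsive. An enzyme injected into a mouse's brain ventricles, for instance, can seem absent from neurons after one day and yet stain them after two. Likewise, about a fifth of biovar intermedius isolates leave the strip white at 72 hours and pass for biovar venerealis, which is why biovar assignment needs a five-day reading and transporter PCR on remaining negatives.

To mislead you, though, that swap would have to change your answer. Both biovars cause the disease, and your report names neither. Keep your bench routine, and sign off each positive report as soon as PCR confirms the subspecies.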